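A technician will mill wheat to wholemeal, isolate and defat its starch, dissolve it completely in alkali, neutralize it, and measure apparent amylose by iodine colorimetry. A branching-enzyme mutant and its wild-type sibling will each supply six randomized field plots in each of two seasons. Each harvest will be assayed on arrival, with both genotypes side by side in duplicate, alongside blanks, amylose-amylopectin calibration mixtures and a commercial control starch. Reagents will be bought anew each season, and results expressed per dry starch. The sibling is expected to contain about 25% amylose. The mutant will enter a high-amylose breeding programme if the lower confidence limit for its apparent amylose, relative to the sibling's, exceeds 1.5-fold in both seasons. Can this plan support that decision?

With the sibling near 25%, the mutant must exceed about 37.5% apparent amylose, with enough margin for the lower confidence limit to clear the threshold. A qualifying mutant would show that excess across plots in both seasons. The issue is whether an unqualified one could do the same.

Lipids compete with iodine for amylose, and incomplete dissolution hides material from the assay. Either could differ between genotypes, but the starch is defatted and completely dissolved. Differences in grain starch content or moisture are removed by isolating the starch and expressing results on its dry mass.

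New reagents could shift the colour response between seasons. However, each ratio comes from genotypes assayed side by side, so a shared proportional shift cancels. Blanks and calibration mixtures account for background colour, including that of ordinary amylopectin, and the control starch would expose drift. Field variation is covered by six randomized plots per genotype, with duplicates averaged within plots, and the requirement to pass twice guards against one favourable season.

The remaining possibility is specific to the mutation. Reduced branching can lengthen amylopectin chains, which then bind iodine and raise the reading without an equal rise in true amylose. Ordinary calibration mixtures cannot separate these contributions, so a claim about the amount of true amylose would be insecure. The criterion, however, is stated in apparent amylose, which includes those long chains. They are a heritable change in the starch and part of the high-amylose phenotype sought from branching-enzyme mutants. Separating them would therefore not alter whether this line qualifies.

The plan can support the breeding decision and should proceed as written.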